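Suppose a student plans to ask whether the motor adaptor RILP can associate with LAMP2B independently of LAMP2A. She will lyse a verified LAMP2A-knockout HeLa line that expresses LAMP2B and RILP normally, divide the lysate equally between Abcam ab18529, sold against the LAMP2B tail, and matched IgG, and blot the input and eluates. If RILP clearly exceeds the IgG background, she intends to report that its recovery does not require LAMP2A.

**When can this antibody mislead?**
It can mislead in human lysates containing LAMP2A, where it precipitates a substantial amount of that isoform. There you would blot the eluate for LAMP2A beside IgG before crediting LAMP2B with a partner.

**Does that concern apply here?**
It does not. Her verified knockout contains no LAMP2A, so none can reach the beads or bring RILP along.

**What should she do?**
She should run the pulldown as planned, with no further check for captured LAMP2A. If RILP exceeds the IgG background, she should report that it comes down independently of LAMP2A.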